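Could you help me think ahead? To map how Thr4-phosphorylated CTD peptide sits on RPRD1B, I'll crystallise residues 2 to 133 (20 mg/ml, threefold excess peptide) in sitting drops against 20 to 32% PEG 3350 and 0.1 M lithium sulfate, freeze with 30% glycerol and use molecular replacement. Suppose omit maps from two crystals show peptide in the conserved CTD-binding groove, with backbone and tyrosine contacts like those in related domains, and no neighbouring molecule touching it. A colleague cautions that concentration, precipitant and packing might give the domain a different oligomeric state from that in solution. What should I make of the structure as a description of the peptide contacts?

Crystallisation drives protein into a lattice, here from roughly millimolar concentration, so it can favour associations that are rare in dilute solution. Peptide recognition by this kind of domain is local, however, with the helices lining one groove supplying the contacts. For a different oligomeric state to mislead you, it would have to reshape that groove or place another molecule against the peptide.

Your observations argue against both. No neighbour touches the peptide, and the backbone and tyrosine contacts match those in related domains, which would be unlikely in a distorted site. Omit density from two crystals also makes model bias an unlikely source of the peptide. Your colleague's caution would matter if you were claiming a dimer from the packing, but your question doesn't depend on that.

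Take the structure as a sound description of how the Thr4-phosphorylated peptide sits on RPRD1B. Describe its register, backbone and tyrosine interactions, and the phosphate contacts wherever the density defines them.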